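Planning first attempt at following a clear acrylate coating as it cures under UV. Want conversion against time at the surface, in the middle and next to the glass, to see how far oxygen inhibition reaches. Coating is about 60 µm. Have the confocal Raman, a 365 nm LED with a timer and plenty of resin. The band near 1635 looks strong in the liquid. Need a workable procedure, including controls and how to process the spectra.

Cure in timed doses, measuring between them, ideally at 785 nm with low power.

- Draw down 60 µm on a coverslip and fix the LED distance, starting around 10 mW/cm².
- Measure uncured resin, then after cumulative exposures of 1, 2, 5, 10, 30 and 60 seconds. Confirm with uninterrupted exposures on fresh films, since oxygen returns during pauses.
- Take your three depths, adding 2 µm steps through the top 20 µm. With a dry objective, true depth is about 1.5 times stage travel.
- Subtract baselines and divide the 1635 area by the carbonyl area near 1720, or preferably an aromatic band near 1608 if present. Conversion is 1 − (ratio/uncured ratio).

For controls, check that the laser alone causes no cure, and run a covered film to exclude oxygen.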